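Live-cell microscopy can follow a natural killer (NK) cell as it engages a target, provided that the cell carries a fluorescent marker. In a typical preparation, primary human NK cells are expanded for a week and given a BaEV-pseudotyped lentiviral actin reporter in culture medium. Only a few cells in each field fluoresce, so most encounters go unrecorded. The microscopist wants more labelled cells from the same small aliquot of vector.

Ordinary medium is too thin for efficient transduction, and extra vector brings diminishing returns. Add methylcellulose to a final viscosity of 3 centipoise, measured at 37°C, transduce for 24 hours, then wash. Expect roughly five to eight times as many labelled cells, without detectable toxicity. Thicker mixtures work less well. Commercial enhancers achieve less alone and add nothing in combination. Keep the BaEV envelope, because the gain appears to require a receptor that the cells express. The evidence is limited and in vitro, so compare with unthickened cells from the same donor around day nine.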